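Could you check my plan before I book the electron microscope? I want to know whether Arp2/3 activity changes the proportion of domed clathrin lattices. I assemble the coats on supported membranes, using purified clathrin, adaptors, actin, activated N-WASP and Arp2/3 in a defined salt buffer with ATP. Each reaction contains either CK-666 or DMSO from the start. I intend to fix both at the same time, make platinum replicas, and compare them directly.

Go ahead with that comparison. CK-666 experiments can mislead when cells are treated in 2–10% serum, because much of their branched actin survives. Your reactions contain purified components in buffer, so there is no serum to reduce and no starvation effect to control for. Match the DMSO concentration, protein batches and assembly time, and prepare several independent reactions. Confirm in the replicas that the drug reduced branching, as you would check any inhibitor. Then classify lattices with the labels hidden and compare the domed fractions, treating each reaction as one replicate.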